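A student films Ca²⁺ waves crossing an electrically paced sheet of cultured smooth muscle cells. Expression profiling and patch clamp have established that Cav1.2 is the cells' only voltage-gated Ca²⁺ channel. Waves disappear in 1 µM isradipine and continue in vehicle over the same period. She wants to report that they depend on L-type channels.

**When can one dihydropyridine give a misleading answer?**

It can mislead in tissue with mixed channels, such as mouse renal pelvis. Less sensitive Cav1.3 might sustain waves, or T-type block might help abolish them. That calls for several dihydropyridines across concentrations and a selective T-type blocker.

**Does that concern apply to her sheet?**

No. With Cav1.2 alone, neither alternative is available.

**How should she proceed?**

She should compare isradipine with vehicle across independent cultures and report L-type dependence as planned. Additional blockers are unnecessary.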